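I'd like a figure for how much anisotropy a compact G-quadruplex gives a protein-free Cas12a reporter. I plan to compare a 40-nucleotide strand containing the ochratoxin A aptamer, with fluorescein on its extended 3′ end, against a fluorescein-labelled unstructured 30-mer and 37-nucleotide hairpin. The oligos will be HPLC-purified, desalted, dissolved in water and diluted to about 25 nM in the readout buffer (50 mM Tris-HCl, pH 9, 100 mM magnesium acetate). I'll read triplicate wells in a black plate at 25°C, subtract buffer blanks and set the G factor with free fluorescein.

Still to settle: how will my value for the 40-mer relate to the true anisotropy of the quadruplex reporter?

Anisotropy reports on whatever conformations are present in the well, so the value belongs to a quadruplex only if the strand has folded into one. Stacked guanine quartets are normally stabilised by cations in their central channel, especially potassium or sodium. These oligos are desalted, dissolved in water and diluted into Tris and magnesium acetate, so no step supplies either ion. Tris is too large for the channel, and magnesium holds its hydration shell too tightly to substitute well. Ochratoxin A, which stabilises this aptamer's folded form, is also absent.

Magnesium at 100 mM will screen the backbone and compact the strand, and divalent ions do assist this particular aptamer, so some quadruplex is possible. Nearly complete folding cannot be assumed, however, particularly at pH 9, where guanine begins to deprotonate. The likeliest population is a mixture of collapsed, partly paired and perhaps some folded strands. The hairpin needs no channel ion and will fold normally, so it gives no warning, and neither blanks nor the G factor address the problem.

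A second consideration is that fluorescein on a flexible 3′ extension moves largely independently of the core. This could make the folded and unfolded values similar. It also makes the direction of any error uncertain, since folding stiffens the strand but also compacts it and changes dye contacts.

The planned value will thus describe the 40-mer in potassium-free magnesium buffer, probably incompletely folded, and should not be reported as the quadruplex's anisotropy. Its offset needs measuring. Heat and slowly cool the strand in roughly 50–100 mM KCl, keep KCl in the readout, and compare all three oligos with matched LiCl samples. Confirm folding by circular dichroism or melting at 295 nm, using micromolar strand in the same buffers, and quote the anisotropy from the confirmed folded condition.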